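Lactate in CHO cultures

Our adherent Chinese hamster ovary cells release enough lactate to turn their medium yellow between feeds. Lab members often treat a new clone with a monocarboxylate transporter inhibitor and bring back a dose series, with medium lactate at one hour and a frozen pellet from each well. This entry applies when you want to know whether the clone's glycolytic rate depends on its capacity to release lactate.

A one-hour reading can mistake a temporary lag for lasting inhibition, because accumulating lactate drives efflux back up. Such recovery occurs in pancreatic cancer lines, but labs disagree, and breast cancer and osteosarcoma output can remain depressed. Test each clone.

1. Measure intracellular pH (pHi) at every dose with calibrated cSNARF1, and favour doses that leave it unchanged. In sensitive cells, a 0.1-unit drop costs roughly a fifth of glycolytic flux and imitates export limitation.

2. Measure permeability, P, because dose does not reveal it. Equilibrate dye-loaded cells in 30 mM lactate for about five minutes, then switch to lactate-free solution, with drug in both. Switch quickly or you will underestimate P. Multiply the initial rate of pHi rise by intrinsic buffering capacity, obtained separately by stepwise ammonium removal. Divide by [H⁺]in[lactate]in, taking internal lactate as 30 mM × 10^(pHi − loading solution pH). Repeat after long treatments, since another isoform may be upregulated.

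3. Sample output early and through about 16 hours, comparing slopes after any lag. Match starting pH, buffering, volume and density. Buffer strongly and record medium pH, because acidic medium lowers pHi. If acidification is your readout, instead use 2 mM each of HEPES and MES, sum pH changes multiplied by buffering capacity, and verify against endpoint lactate.

4. Confirm that lactate accumulates. Washing pellets loses it, so use protein lactylation as an indirect marker, validated with lactate-supplemented and galactose-fed cells. Also test tolerance to added L-lactate, which slows glycolysis in mouse T cells.

5. Plot relative sustained flux against relative P. A flat line indicates compensation, while a proportional decline at constant pHi supports export limitation. If pHi fell, vary medium pH without drug to see whether acidity explains the loss. Low-chloride medium raises pHi at fixed external pH, helping separate the two.

Compensation may fail near total blockade or with weak pH regulation, and growth can suffer even when flux holds.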